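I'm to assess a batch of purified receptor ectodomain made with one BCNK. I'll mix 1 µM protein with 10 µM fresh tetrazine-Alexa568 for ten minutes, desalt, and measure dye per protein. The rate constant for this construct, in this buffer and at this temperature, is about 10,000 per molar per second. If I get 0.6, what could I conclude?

Leftover free dye would be the usual worry, but desalting removes it. I'm also calculating completion rather than measuring it, which misleads when the rate comes from unlike surroundings.

On live cells, that can leave about 20% labeled after a brief burst and a slow rise, with more dye, time or warmth helping little. Findings there are mixed, and call for checking against a brightness-calibrated reference.

But my protein is in solution, under the very conditions that the constant describes. The half-time is about seven seconds, so ten minutes is ample. I'll use the ordinary calculation and read 0.6 as meaning that roughly 40% of the protein lacks reactive BCNK.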